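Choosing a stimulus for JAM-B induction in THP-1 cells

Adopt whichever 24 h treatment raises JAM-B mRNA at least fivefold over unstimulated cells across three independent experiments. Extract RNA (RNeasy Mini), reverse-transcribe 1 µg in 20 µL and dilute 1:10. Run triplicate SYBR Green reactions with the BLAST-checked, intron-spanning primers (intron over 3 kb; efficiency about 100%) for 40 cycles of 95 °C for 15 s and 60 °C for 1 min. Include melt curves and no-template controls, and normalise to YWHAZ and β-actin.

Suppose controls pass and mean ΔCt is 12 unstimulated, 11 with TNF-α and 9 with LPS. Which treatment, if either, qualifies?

At about 100% efficiency, product doubles each cycle, so each one-cycle fall in ΔCt represents twice as much JAM-B transcript relative to the reference genes. Fold change is therefore 2^(−ΔΔCt), and the fivefold threshold requires a fall of about 2.3 cycles.

Because the extraction lists no DNase step, it is worth considering whether residual genomic DNA could be counted as transcript. For that to happen, the primers would have to amplify it efficiently. Here the genomic product would contain an intron of over 3 kb, which amplifies very poorly with a one-minute combined annealing and extension step. The BLAST check makes an intronless copy elsewhere unlikely, and an appreciable amount of a long product would be expected to alter the melt curves, which pass. Genomic carryover does not affect this decision.

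For TNF-α, ΔΔCt is 11 − 12 = −1, giving a twofold increase. For LPS, ΔΔCt is 9 − 12 = −3, giving an eightfold increase. Across the three experiments, the TNF-α mean falls about 1.3 cycles short of the threshold, while the LPS mean clears it by about 0.7 cycles.

Only LPS qualifies, so adopt the 24 h LPS treatment, which raises JAM-B mRNA about eightfold.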